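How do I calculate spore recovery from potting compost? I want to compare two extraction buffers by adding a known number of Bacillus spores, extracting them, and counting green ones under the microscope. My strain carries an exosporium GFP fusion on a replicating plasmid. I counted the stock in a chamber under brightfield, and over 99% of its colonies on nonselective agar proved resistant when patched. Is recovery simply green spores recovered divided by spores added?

Your denominator must be the number of fluorescent spores added, which you haven't measured. A plasmid-borne fusion can leave a substantial share dark while almost every spore retains resistance, because the marker says nothing about expression, maturation or attachment of the protein. Your formula would count those spores as lost in the compost.

Pick a few hundred stock spores in brightfield, then score them against an untagged control using your assay's imaging settings. Calculate p = fluorescent spores / n, where n is the number picked, with standard error sqrt(p(1 − p)/n). Then use:

Recovery = green spores recovered / (p × total spores added).

If p were one half, your original formula would halve the apparent recovery. Measure p for every batch, and check that neither buffer removes the signal.

For a better tracer, integrate the fusion in single copy at a neutral locus such as the amylase gene. Expect weaker fluorescence but labeling above about 90%. Evidence for that comes from one species, so count again, and confirm that the dimmer spores are visible against compost debris.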